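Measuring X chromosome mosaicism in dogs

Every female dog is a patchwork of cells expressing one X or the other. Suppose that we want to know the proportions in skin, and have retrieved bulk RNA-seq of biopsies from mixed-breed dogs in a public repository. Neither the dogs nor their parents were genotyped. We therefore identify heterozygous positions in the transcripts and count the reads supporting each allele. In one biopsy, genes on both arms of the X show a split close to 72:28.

To announce that 72% of the cells share an active X would be to assume that nothing else has shifted the alleles. Yet some public samples show imbalance on autosomes, which X-inactivation cannot explain. Mixed material from different individuals is one plausible source, although the cause remains uncertain. Filtering for reference bias does not remove the problem, and agreement among X-linked genes does not rule it out. Each biopsy must supply its own control.

**Prepare the sites.** After correcting mapping bias, accept SNPs with at least ten reads on each allele and use the deepest in every gene. Exclude those whose average reference fraction over all dogs is below 0.40 or above 0.60. Next, remove pseudoautosomal and escape regions. These appear as megabase windows averaging below roughly 0.65 in dogs with preliminary ratios of at least 0.70. Reduce both limits when skew is uncommon.

**Estimate the imbalance.** Since phase is unknown, replace each reference fraction r with x = max(r, 1 − r). Using no fewer than ten SNPs, find the maximum-likelihood fit of Normal(x; μ, σ) + Normal(x; 1 − μ, σ), allowing μ to range from 0.5 to 1.

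**Apply the control.** Choose the two autosomes nearest in size to the X and put them through exactly the same calling, SNP filters and fit. Balanced chromosomes usually return 0.50–0.60, a baseline to confirm in your collection. *A biopsy is rejected when either autosome returns 0.60 or more.* Pairwise plots of the three estimates show the kind of failure. Elevation of all three marks a global effect. Dogs sometimes show elevation of just one autosome, which warns of other allelic effects that could also involve the X.

**Interpret what remains.** If both autosomes pass, our biopsy can be described as having about 72% of its cells on the same X, of unknown parentage. The screen is empirical and leaves X-specific artifacts possible. The approach also resolves values below 0.60 poorly, is unsuitable for highly inbred dogs, and cannot detect nearly total skew without DNA.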